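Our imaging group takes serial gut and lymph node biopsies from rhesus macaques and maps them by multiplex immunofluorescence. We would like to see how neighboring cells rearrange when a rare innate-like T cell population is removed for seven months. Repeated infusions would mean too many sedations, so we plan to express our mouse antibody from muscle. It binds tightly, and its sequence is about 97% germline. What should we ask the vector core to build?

Ask for your existing variable domains on rhesus constant regions, with long-lived IgG1-LS and a tag ending the heavy chain. The core may recommend grafting or immunosuppression, citing rejection of vectored HIV antibodies. Those are far more mutated than yours and may be poor predictors. Grafting could cost affinity, while immunosuppressants would alter the neighborhoods you are mapping.

Specify a CMV enhancer/chicken beta-actin promoter, chains separated by furin-P2A, and three miR-142 target sites after the stop codon. Choose the best-expressing combination of native and codon-optimized chains, then verify binding to every allotype in your AAV9-seronegative pilot animals. Spread 3 × 10^12 genome copies/kg of AAV9 over six intramuscular injections, without immunosuppressants.

Add an anti-tag stain to reveal masked survivors, and inspect other target-bearing lineages. Expect tissues to clear less completely than blood. Tolerate a small anti-drug antibody rise around peak expression, and escalate if it accompanies collapsing serum levels and repopulation.

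Experience with this design is slight and excludes your target, so confirm seven-month persistence in the pilot.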